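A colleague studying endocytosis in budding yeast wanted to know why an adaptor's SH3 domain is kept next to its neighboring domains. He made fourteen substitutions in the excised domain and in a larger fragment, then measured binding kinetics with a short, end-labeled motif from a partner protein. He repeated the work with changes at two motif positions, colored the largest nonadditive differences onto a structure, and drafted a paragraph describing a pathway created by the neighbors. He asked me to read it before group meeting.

I told him that the pathway needs one more experiment, the same cycles with the motif extended by its native flanking residues. His couplings describe complexes that include a particular fragment and dye. With a longer ligand, strong distal couplings can drop away and the excised domain can come to resemble the larger fragment.

He pointed out that he had probed two motif positions. Both, however, were in the same short peptide, so both could depend on its length. A quick affinity check would not settle it either, because coupling can shift while overall binding hardly moves.

My review asked him to do the following.

1. Measure both constructs at both peptide lengths with identical mutations. At minimum, include every residue colored on the structure and a few that showed almost no coupling.

2. Look for changes in the number of kinetic phases. Divide koff by kon only when both describe the same conformation, and say which was used.

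3. Obtain each coupling from RT ln[(Kp × Kl)/(Kw × Kpl)]. The numerator holds the dissociation constants for the protein and ligand single mutants, and the denominator holds those for the wild-type pair and double mutant. Specify that a negative value indicates more than additive loss of binding.

4. Take larger fragment minus excised domain for every residue and ligand. Carry the errors through and replicate several entire cycles. Good kinetics gives roughly 0.1 kcal/mol per coupling, so avoid interpreting differences under about 0.2–0.3.

5. Keep in the proposed mechanism only differences found at both lengths. Assign the others to the particular complex that showed them.

I added that length dependence has been examined too little to predict what his protein will do. A lost coupling would not prove the original an artifact, and it could reflect either added residues or a more distant dye. Relocating the dye, or competition with unlabeled short and long peptides, would distinguish those.

For group meeting, he should state the peptide's length and label in his conclusion and leave out the residue-by-residue pathway.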